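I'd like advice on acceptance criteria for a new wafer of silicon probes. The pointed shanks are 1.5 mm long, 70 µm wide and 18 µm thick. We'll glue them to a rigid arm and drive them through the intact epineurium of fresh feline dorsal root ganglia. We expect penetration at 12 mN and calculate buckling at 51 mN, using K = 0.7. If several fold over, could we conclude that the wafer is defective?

Your test examines two things together: the part, and whatever steadies its far end. A flawless column will collapse early if that end is free to drift, and the loss can be about eightfold, enough to swallow a generous safety factor.

By choosing K = 0.7, you have assumed that the ganglion anchors the point. Yet shanks with margins like yours do buckle on this tissue. The probable explanation is that the tip glances along the curved sheath, or catches and carries the tissue sideways. Unanchored, a perfect probe of your dimensions bears only about 6 mN, half of what you need. You could reject a good wafer and have the same trouble with its replacement.

For ganglia, start from the fixed-free condition, K = 2, however sharp the tip. At 12 mN your minimum thickness becomes about 22 µm, double the pinned minimum. Revise the penetration force for that section and solve again, then add a margin for force scatter and etching tolerance. I would aim for a fixed-free load at least twice the revised force, since reliability right at the limit is untested. If that section would do too much damage, shorten the shank or add a rib, keeping K = 2.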